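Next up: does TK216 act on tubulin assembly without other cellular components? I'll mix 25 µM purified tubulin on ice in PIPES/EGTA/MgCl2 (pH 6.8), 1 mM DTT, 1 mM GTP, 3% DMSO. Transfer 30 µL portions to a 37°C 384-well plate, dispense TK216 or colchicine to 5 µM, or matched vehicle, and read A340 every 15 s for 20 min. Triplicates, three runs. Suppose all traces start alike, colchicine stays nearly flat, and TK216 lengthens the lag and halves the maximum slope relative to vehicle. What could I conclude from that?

A340 here mainly reports light scattered by tubulin polymer, so the first question is whether TK216 could change the reading without changing assembly. Compound absorbance or precipitation would add signal, usually as a starting offset or upward drift. Your traces start alike, and a small constant absorbance from 5 µM compound would neither lengthen the lag nor halve the slope. If TK216 did nothing to assembly, its curve should follow the vehicle curve.

Could it disturb the protein nonspecifically? There is only one drug molecule per five tubulin dimers, with roughly 2.5 mg/ml protein present. Colloidal drug aggregates mostly cause trouble with far more dilute proteins and would have little capacity to sequester this much tubulin. Nor could 5 µM compound appreciably change the pH or deplete 1 mM GTP, and the solvent is matched. Substoichiometric inhibition is, however, normal for agents that interfere with nucleation or growing ends.

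Assembly can begin as the samples warm, so uneven dispensing delays could shift the lag. Similar starting traces and nearly flat colchicine wells suggest that the compounds arrived before much polymer formed, and a small time offset would not halve the maximum slope.

You could conclude that TK216 directly inhibits assembly of purified tubulin without needing other cellular components, and does so less strongly than colchicine at 5 µM under these conditions. The experiment doesn't identify its binding site or establish that this activity explains its effects in cells.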